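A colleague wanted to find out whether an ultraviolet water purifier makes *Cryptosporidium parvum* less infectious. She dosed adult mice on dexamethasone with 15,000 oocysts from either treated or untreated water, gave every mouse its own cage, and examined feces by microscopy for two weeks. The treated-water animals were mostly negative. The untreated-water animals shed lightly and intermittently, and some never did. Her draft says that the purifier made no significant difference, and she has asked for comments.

One mouse per cage is the usual way to prevent cross-infection and obtain independent observations, but it can also weaken the infection that serves as the benchmark. Among immunosuppressed adults living alone, expect only about six in ten to shed, compared with nearly all of those living in fours. Counts may be several to dozens of times lower. Against such faint controls, even a good purifier could appear ineffective, so her draft should call the result inconclusive.

I recommend repeating the work as follows.

1. Keep the mice in fours in both arms from start to finish. This is the change that matters most, and pairs cannot be assumed to do the same job.

2. Begin with a pilot of untreated-water controls housed that way. The housing effect rests on little evidence and has not been established for disinfection assays. Including some singly caged controls would show whether it operates in her hands.

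3. Use the pilot variance to calculate a sample size, then multiply by 1 + 3ρ, where ρ is the correlation among cagemates. A value of 0.3 nearly doubles the number. Try several values and round up to full cages.

4. Randomize entire cages from a single delivery to each water. Never mix arms within a cage, because one mouse may infect the others.

5. Ear-mark the mice and sample each repeatedly, using a stay of about ten minutes in a clean beaker.

6. Average each animal's counts, including zeros, take log(mean + 1), and compare cage means. This measures reduced shedding at the cage level. It does not directly give the fraction of oocysts inactivated.

7. Before judging the purifier, confirm that controls shed as often and as heavily as planned. Verify some positive and negative slides by quantitative PCR, and report any changes in cage occupancy.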